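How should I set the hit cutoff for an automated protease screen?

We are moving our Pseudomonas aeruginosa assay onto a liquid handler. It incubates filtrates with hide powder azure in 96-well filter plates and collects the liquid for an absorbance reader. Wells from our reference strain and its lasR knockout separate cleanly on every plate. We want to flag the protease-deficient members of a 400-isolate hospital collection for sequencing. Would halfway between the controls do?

Change the substrate before choosing a cutoff. Some clinical lasR mutants release as much dye from hide powder as their parents do, so they would pass your screen and never be sequenced. Automation cannot fix that, and clean reference wells do not show that other backgrounds will separate.

Have the robot run Elastin-Congo Red, which mainly reports LasB. Shake at 37°C for 6–18 hours, remove the solids, and read A495 against a blank. In parallel, measure casein digestion, which reflects several LasR-regulated enzymes. Use 30 µL per 6 mm disk on skim milk agar for 16 hours at 37°C.

Equalize filtrates for culture density, and calibrate both assays with serially diluted wild-type filtrate. Set each cutoff between replicated positive and deficient controls, adding clinical parent and mutant pairs where available. Flag isolates that are low in both, regardless of any hide reading, and rerun those low in just one.

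There is no established miss rate for any of these substrates, so pilot your miniaturized version on those pairs first.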